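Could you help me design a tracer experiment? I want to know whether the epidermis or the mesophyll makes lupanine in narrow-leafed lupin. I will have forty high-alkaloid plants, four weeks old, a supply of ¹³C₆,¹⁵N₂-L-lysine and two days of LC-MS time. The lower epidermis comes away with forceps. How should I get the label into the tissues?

Your comparison requires both a dissection and an incubation, and their order matters. Anything cut out first has the entire incubation in which to drift from its natural state, and you may end up measuring that drift.

Here it would count against the epidermis. Nobody knows why, but these peels lose almost all their alkaloids within six hours in medium, so you could dismiss a major source as inactive.

Keep the leaf whole until harvest. Stand its cut petiole in 5 mM labeled lysine in water under normal growth conditions, with unlabeled lysine for controls. Take at least three leaves at each of 0, 6, 10, 18 and 24 hours, peel, and freeze both fractions at once. The remainder still carries the upper epidermis, so for mesophyll, freeze a piece upper side down on a slide over dry ice and scrape off the exposed tissue.

Lupanine travels, so look for an early lead in both the amount and the percentage labeled. Measure labeled lysine to see whether delivery explains that lead, and test for rapid import by checking where the biosynthetic genes are expressed.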